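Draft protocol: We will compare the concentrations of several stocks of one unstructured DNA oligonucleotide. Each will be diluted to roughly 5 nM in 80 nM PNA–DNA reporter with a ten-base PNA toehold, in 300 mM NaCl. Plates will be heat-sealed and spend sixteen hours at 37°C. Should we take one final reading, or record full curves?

Comments: Evaporation is the obvious concern, but the seal deals with it.

An endpoint assumes completion, and expectations of completion can fail in a new setting. A protease site that works in a tube can remain largely uncut in cells, probably because a neighbouring domain obstructs it. Similarly, all-DNA rules overstate displacement from PNA, which only approaches 10⁵ M⁻¹s⁻¹ even with ten bases.

That matters only if the reading catches the reaction unfinished. Even at a third of that rate, yours reaches 90% in about fifteen minutes, and you are waiting sixteen hours.

1. Include your usual blanks and concentration standards.
2. Incubate as drafted.
3. Read once, and calculate the concentrations from the standards.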